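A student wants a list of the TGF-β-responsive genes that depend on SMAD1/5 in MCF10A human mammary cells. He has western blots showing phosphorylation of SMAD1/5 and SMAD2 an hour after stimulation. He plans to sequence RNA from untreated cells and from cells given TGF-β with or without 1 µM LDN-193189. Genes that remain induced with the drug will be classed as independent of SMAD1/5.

**How could his list be wrong?** It could be too short. This dose stops BMP signaling but leaves some TGF-β-induced phospho-SMAD1/5, which may keep dependent genes induced.

**Which treatment should he sequence?** He should combine 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. Mild TGFBR1 inhibition clears the residue, which possibly arises when inhibited ACVR1 offers SMAD1/5 to TGFBR1.

**What should he establish beforehand?** He should find, on one-hour blots, the lowest added dose that leaves phospho-SMAD1/5 at baseline and phospho-SMAD2 nearly unchanged. Overshooting would put SMAD2/3 targets on his list.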